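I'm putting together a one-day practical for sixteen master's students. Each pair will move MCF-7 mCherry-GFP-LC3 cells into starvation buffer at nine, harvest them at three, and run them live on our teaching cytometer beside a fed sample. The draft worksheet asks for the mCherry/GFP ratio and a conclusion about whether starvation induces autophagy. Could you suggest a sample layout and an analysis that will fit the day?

Have the students look at each colour before they divide anything. At six hours, starved MCF-7 cells lose almost as much mCherry as GFP. A ratio removes whatever proportional change the two share, even when taken cell by cell, so the class could do everything correctly and conclude that little happened.

This behaviour is not the same in every laboratory, so rehearse with your own stock. Run fed and starved cells for six hours, each with and without 0.1 μM bafilomycin A1, and plot green, red and their ratio.

Give each pair those four conditions. A serviceable way to allow for nonspecific fluorescence shifts is to repeat them in cells expressing mCherry-GFP without LC3, making eight tubes. For each line and colour, students divide the starved mean by its matching fed mean, then calculate:

Loss = 1 − (LC3 fraction remaining / no-LC3 fraction remaining).

A positive answer means that signal was lost.

If red is steady in your rehearsal, keep the present worksheet. If it drops enough to flatten the ratio and bafilomycin prevents the drop, build the worksheet around the two loss scores.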